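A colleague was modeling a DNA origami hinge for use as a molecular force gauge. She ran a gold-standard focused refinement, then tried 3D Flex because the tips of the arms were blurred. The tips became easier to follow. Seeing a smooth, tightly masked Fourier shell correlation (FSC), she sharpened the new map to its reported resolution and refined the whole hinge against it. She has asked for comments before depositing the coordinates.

The improved tips may be real, but her evidence does not yet justify that refinement. Because a single learned deformation model produced both halves, they can agree on noise. If this agreement sits mostly in the surrounding ice, her mask has cut it out of the test.

She should return to the unfiltered half-maps from both jobs and plot their unmasked FSCs through to Nyquist beside the masked ones. The warning sign is a high-frequency shelf or hump that the focused refinement lacks. It is not inevitable, and its effect on molecular density is not established. If it is absent, her improved map can remain the target, within its local resolution.

If it is present, she should rebuild without relying on detail at or finer than its onset. The flexible map should serve only for the tips, low-pass filtered to their local resolution, provided that is clearly coarser than the onset. She should fit restrained duplex models there, then refine the complete hinge against the focused map with reference restraints. The deposition should include masked and unmasked curves and say which map supported each region.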